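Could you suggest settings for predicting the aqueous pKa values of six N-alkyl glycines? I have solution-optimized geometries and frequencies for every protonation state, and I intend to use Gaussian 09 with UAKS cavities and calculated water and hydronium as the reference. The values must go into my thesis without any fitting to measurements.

Use D-PCM with escaped-charge compensation. Density leaks outside the cavity, and the usual IEF-PCM tends to predict too high here. Run `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4` on everything, including water and hydronium. Keep that moderate basis. Add your thermal corrections, then use pKa = ΔG/1.364 − 1.74 for proton transfer to water (kcal/mol, 298 K, 1 M). Errors should shrink by about 0.5–1 unit, but only with compensation, so confirm it in the output. The evidence is narrow, so check glycine and sarcosine first.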